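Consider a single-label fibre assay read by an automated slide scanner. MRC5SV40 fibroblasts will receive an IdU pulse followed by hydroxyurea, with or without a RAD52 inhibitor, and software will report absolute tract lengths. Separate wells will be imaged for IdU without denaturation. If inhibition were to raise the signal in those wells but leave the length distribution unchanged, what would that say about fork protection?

Begin with what each number measures. Native staining reports labelled DNA that is single-stranded. The scanner reports how far label extends along a fibre, without counting strands.

Now imagine a reversed fork whose paired nascent strands carry label over lengths a and b from a shared starting point. Its visible extent is roughly max(a, b). Trimming only a leaves that unchanged. Remove the unpaired overhang, and the extent becomes roughly min(a, b). Equal lengths therefore cannot establish protection.

This is probably why a protocol using the single-strand nuclease S1 reveals MRE11-dependent shortening in these inhibited cells, though S1 could instead cut parental DNA opposite gaps.

The test follows. Permeabilise the cells, digest with 20 U/mL S1 in zinc-containing acetate buffer at pH 4.6 for 30 minutes at 37°C, then wash, scrape, pellet and spread. Since this adds handling as well as enzyme, also prepare an enzyme-free mock and a direct spread.

For each preparation, calculate D = median control length − median inhibited length. A positive D emerging in the mock points to handling. If D is reproducibly positive only with S1, report single-stranded DNA that the routine scan misses.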